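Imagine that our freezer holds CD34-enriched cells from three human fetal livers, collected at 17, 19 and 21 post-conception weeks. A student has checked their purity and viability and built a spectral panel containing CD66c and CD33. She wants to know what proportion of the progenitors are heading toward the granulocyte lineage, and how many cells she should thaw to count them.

If you learned your cytometry on postnatal marrow, you probably expect a few percent to carry CD66c. In these livers, expect a large fraction, possibly most, and expect the same of CD33. Calling all those cells granulocyte-committed could greatly inflate her answer.

She should first stain a small aliquot, giving each marker its own channel alongside CD34, CD38, CD45RA, CD90 and CD49f. She blocks Fc receptors, includes adult blood mononuclear cells as a brightness reference, and draws thresholds from fluorescence-minus-one controls on fetal cells, because the main peak may itself be positive. Then, donor by donor, she checks how much of the CD34+CD38−CD45RA−CD90+CD49f+ stem cell gate carries either marker. Neither belongs in a dump channel unless that overlap is negligible.

How much should she thaw? Divide the events she wants by the product of gate frequency, viability, CD34 purity and recovery, using her smallest gate, which may be the double-negative one.

The evidence here is qualitative, so her pilot must supply the percentages. Proving commitment would take sorting and functional assays.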